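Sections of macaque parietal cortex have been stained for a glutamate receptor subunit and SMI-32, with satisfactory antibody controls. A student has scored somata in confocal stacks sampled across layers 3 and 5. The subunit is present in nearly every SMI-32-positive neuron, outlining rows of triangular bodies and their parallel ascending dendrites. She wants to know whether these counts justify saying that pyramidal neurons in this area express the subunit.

Double-labeled cells come from two sources, because SMI-32 stains many pyramidal neurons and also some large multipolar neurons that are probably interneurons. Let m be the multipolar share of SMI-32 cells, and let p and q be the fractions of its pyramidal and multipolar cells carrying the target. The double-labeled fraction of SMI-32 cells is then

D = (1 − m)p + mq.

Since q cannot exceed 1, it follows that

p ≥ (D − m)/(1 − m).

When overlap is rare, D may be no greater than m, and p could be zero. That is when even "putatively pyramidal" must await dendritic tracing and an independent marker such as neurogranin.

Here nearly every SMI-32 neuron is labeled, so D is close to 1. Although m has not been measured, it is a minority, which forces p close to 1 as well. The rows of triangular cells agree. The student should report pyramidal expression as planned, giving her percentage for SMI-32-positive neurons, since that antibody misses many pyramidal cells.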